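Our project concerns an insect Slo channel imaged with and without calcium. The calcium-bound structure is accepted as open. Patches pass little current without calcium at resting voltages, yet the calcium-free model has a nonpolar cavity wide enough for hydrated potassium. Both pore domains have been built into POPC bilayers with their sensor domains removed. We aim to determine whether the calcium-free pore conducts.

We will remove all protein position restraints and let each pore relax before measuring current. A wide cavity can stop conducting by losing water, but this may require its inner helices to shift together and rotate hydrophobic residues inward. Fixing the backbone to preserve the imaged state can therefore give a closed pore an open-like current. Side-chain freedom alone does not solve this.

Both systems will follow the same schedule.

1. After minimization, we will let the cavity fill for 50 ns under backbone restraints of 1000 kJ/mol/nm².
2. We will release the protein and simulate at zero voltage for at least 200 ns, continuing until cavity water count, Cα distances between opposing inner helices, lining side-chain orientations and hinge hydrogen bonds level off.
3. We will accept compaction only if it is small, recurs in independent runs, preserves the tetramer and does not occur in the open control.
4. We will run eight unrestrained 1 µs replicas in 1 M KCl at 300 mV, using E = V/Lz for box height Lz. Current will be I = Ne/t, where N is net crossings, e is the elementary charge and t is time.
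5. If lipids enter between subunits, we will report it and add cavity dummy atoms that weakly repel only lipid tail carbons. Hydration and current must match unmodified replicas that stayed free of lipid.
6. We will check that hydration is similar at 150 mV and 0.15 M salt.
7. We will repeat production with the inner helices held in their deposited positions and report the two conformations separately. Evidence for this behavior comes from few channels, so this tests its importance in ours.

We will classify the relaxed pore as non-conducting if both water content and current lie well below the control's. Such a cavity may still hold around half of bulk water density. That finding would neither prove a physiological closed state nor settle gating at the filter or a bundle crossing.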